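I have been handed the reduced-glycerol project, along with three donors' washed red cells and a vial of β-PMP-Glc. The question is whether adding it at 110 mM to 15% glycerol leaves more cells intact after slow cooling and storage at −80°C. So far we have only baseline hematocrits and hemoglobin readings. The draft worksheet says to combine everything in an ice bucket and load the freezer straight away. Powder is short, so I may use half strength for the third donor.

That ice bucket could make me reject a useful compound. With cold mixing or immediate freezing, I should expect integrity 10–20 percentage points below glycerol alone, whereas 5–10 minutes at room temperature should put it about as far above. Perhaps the glucoside needs warmth to enter cells and otherwise adds osmotic stress, but that is unproven.

I will start with 10 minutes on the bench, staggering additions so every tube waits equally. Since the evidence is narrow, I will also compare 0, 5, 10 and 30 minutes, warm and cold, each with its own glycerol control. Half an hour may already be too long.

Half strength is no safe economy, because 55 mM can also lose to the control. I will order more powder and titrate separately.

I will nucleate at −5°C, hold five minutes, cool at 1°C/min to −40°C and transfer to −80°C. After thawing at 37°C, I will calculate percent integrity as 100 × [1 − (1 − fractional hematocrit) × supernatant hemoglobin / total hemoglobin]. I need methemoglobin too, since intact cells can contain oxidized hemoglobin.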